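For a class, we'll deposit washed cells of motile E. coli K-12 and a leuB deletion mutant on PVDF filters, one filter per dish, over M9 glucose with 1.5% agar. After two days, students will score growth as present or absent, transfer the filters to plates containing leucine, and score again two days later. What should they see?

You have placed a membrane between swimming cells and the gel, and a firm base needn't restrain anything resting on a layer above it. Flagellated K-12 can indeed move on these filters and make lopsided colonies. Anyone measuring shape would want a ΔfliC parent.

To spoil a result, though, that movement must affect what is scored. Your students record only whether growth occurs. Moving cannot supply a missing biosynthetic enzyme, and separate dishes keep the strains from mixing or feeding each other.

Use the strains you have. The wild type should grow on the first plate, while the mutant should produce visible growth only after transfer to leucine. Count a colony of any outline as positive.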